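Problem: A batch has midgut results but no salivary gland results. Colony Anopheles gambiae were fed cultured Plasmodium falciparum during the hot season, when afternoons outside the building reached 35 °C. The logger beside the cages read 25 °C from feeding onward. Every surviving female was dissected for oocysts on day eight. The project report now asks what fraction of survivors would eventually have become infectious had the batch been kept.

Report oocyst prevalence as your estimate of the eventual infectious fraction. Divide the number of oocyst-positive midguts by the number examined, attach a binomial confidence interval, and state that gland infection was inferred from the midguts.

This substitution becomes misleading when infected mosquitoes are held above about 28 °C. In that heat, many established infections never deliver sporozoites to the glands, so oocyst prevalence must be multiplied by a separately estimated conversion probability. Something similar may happen near the parasite's cold limit, although the evidence there is weaker.

Your cages stayed at 25 °C, and the weather outside did not reach the parasites. For this laboratory pairing at that temperature, nearly all females with oocysts go on to have positive glands. The multiplier is therefore close to one, and there is no reason to discount the result or repeat the feed.

Give the holding temperature alongside the estimate. Explain that it describes sporozoite presence in mosquitoes that live long enough for development to finish, and that survival and transmission per bite are separate quantities.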